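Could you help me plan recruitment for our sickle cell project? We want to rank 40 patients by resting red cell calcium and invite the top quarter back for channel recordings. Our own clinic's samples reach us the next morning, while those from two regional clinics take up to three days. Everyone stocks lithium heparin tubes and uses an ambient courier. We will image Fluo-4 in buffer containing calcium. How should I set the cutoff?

Your top quarter could simply be the patients whose blood traveled longest. In warm heparin, red cells use up glucose, lose ATP and become leaky to calcium, so they read high in your buffer. Fix transport before ranking anyone.

Have every clinic fill citrate-phosphate-dextrose-adenine (CPDA) tubes to the mark, refrigerate promptly and ship at about 4°C, away from direct contact with cold packs. Cold can hold the baseline for about three days, and CPDA supplies fuel if cooling fails. Enclose identically treated healthy blood each time.

On arrival, check hemolysis, since the most abnormal cells may have burst. Wash and load with glucose and calcium present. Restoring calcium can cause a brief overload, so use a time course to fix a reading time on the plateau.

Results differ between laboratories, and sickle cells may deteriorate faster. First test patient and control blood fresh and at 24, 48 and 72 hours, with occasional shaking, dividing by each donor's fresh value. Take the upper quartile only if drift is small beside differences between patients. Otherwise, draw everyone at your laboratory.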